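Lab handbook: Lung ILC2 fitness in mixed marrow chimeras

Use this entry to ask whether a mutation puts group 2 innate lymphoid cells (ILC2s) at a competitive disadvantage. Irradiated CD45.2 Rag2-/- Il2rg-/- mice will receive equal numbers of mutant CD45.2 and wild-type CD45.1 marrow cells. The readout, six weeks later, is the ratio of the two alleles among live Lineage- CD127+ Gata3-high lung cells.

1. Irradiate about three extra hosts and give them no marrow. In some colonies, untreated Rag2-/- Il2rg-/- lungs hold a few Lineage- CD127+ Gata3-high cells lacking ST2 and CD25. Any that survive irradiation would score as mutant and could mask a defect. Labs differ in finding them, so test our stock.
2. Stain these lungs beside wild type, with fluorescence-minus-one controls. Collect as many events as for chimeras, because short runs miss rare cells. An empty host gate beside a populated wild-type gate means negligible background.
3. If host cells appear without ST2 and CD25, require both on Gata3-high RORγt- cells of each allele. This gives a usable mature ILC2 count, although its error rate is unknown. Record cells missing either marker as unresolved, since mutant ILC2s can lack ST2.
4. Include a wild-type CD45.1 plus wild-type CD45.2 group, because engraftment can favour either allele.
5. Genotype sorted CD45.2 cells if hosts express the markers, counts approach background, or unresolved cells would change the conclusion. Otherwise, report fitness as the mature-cell ratio relative to the all-wild-type group.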